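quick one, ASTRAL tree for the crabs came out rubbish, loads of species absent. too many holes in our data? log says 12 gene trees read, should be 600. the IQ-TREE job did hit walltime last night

It's almost certainly the walltime. ASTRAL got only 12 of your 600 gene trees, and any species absent from those 12 can't appear in its output, so this says little about holes in your data.

Count the finished trees first, in case more completed than were merged. Then resubmit the same IQ-TREE command with the checkpoint files in place and without -redo, so it resumes. If it really managed only 12 overnight, switch to a job array with one locus and one or two cores per task.

Once it finishes, rebuild the combined tree file, check that wc -l gives 600, and rerun ASTRAL. The log should show 600 trees and your full species count. If any crabs are still missing, look for their names in the filtered alignments.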